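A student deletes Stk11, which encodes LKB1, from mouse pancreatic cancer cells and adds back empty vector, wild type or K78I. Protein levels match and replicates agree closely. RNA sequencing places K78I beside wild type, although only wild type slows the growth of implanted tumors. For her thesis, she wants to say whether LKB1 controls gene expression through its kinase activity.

**1. Most people would first label the rescued genes kinase-independent. Why is that unsafe?**

K78I is widely called kinase-dead, but it is thought to keep around a tenth of normal activity. That can restore transcription, and even anti-PD-1 sensitivity, without slowing growth. Failed growth suppression therefore does not prove inactivity, however tight the replicates.

**2. What should she add?**

She needs D194A, which lacks the magnesium-binding aspartate and is inactive, expressed at the same level. She should compare phospho-AMPK across all four lines, using wild-type lysate diluted into knockout lysate to confirm detection below 10%. For genes that wild type clearly changes, she then calculates (mutant − vector)/(wild type − vector) from log expression.

**3. How should she interpret those values?**

Values near one for K78I and near zero for D194A are the expected pattern. They suggest that transcription needs a small amount of catalysis, provided D194A localizes and binds its partners normally. Kinase independence gains support only if D194A also rescues. Until she knows, her thesis should call K78I hypomorphic and list what it restored.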